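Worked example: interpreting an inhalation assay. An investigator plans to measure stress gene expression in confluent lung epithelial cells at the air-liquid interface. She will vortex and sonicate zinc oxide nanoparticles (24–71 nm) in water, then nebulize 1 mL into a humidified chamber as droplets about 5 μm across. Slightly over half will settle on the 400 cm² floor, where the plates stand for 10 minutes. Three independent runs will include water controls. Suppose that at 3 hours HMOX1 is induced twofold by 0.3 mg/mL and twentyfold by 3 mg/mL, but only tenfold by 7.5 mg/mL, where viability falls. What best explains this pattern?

The obvious reading is that HMOX1 rises with zinc-induced stress until the dose becomes toxic, at which point injured cells can no longer mount the full response.

What could undo this is a failure of delivery. Concentrated nanoparticles agglomerate, so the strongest suspension might nebulize poorly and put less zinc oxide on the cells. To size that up, note that roughly 0.55 mL settles over 400 cm², or about 1.4 μL/cm². The three suspensions should therefore deposit roughly 0.4, 4 and 10 μg/cm². For underdosing to explain the weaker induction, the top dose would have to fall below the middle one, requiring delivery efficiency to drop by more than 60%. Yet even 7.5 mg/mL is only about 0.13% solids by volume, and sonicated agglomerates are typically well below the 5 μm droplet size. More decisively, viability falls at the top concentration, which is the opposite of what a smaller delivered dose would cause. The water controls account for the droplets and handling.

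The toxicity explanation therefore holds. At low and intermediate doses, dissolving particles release zinc ions and cause oxidative stress, activating HMOX1 through regulators such as Nrf2. At roughly 10 μg/cm², zinc overwhelms the cells' buffering capacity, damaging mitochondria and impairing transcription. The drop from twentyfold to tenfold marks the transition from a protective response to cytotoxicity.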